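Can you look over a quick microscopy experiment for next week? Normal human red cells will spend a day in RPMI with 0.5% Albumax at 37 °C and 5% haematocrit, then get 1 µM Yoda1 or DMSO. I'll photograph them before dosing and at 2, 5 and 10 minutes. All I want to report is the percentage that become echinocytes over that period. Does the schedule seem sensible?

It does. Hours of incubation are needed in this medium when you want to detect dehydration, which takes roughly 6 hours to show. You are scoring only shape, and that changes within minutes, so your window suits the question. Match the DMSO concentration, temperature and slide preparation between groups, since handling can itself produce echinocytes. Set your scoring criteria beforehand, code the images so that you count them blind, and compare Yoda1 with vehicle at each time. Go ahead with the ten-minute series as planned.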